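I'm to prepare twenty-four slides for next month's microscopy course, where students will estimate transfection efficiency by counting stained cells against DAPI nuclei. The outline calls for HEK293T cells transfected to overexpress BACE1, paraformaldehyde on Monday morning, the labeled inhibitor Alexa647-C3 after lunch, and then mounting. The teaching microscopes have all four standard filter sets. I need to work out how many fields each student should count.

Before counting fields, I need positive cells to count. Alexa647-C3 would stain these cells alive, but it won't once they have been fixed, and the class would conclude that the transfection failed.

I can't treat the color as a free choice. Even facing solvent, the dye changes C3's grip on BACE1, with Alexa488 or Alexa568 giving upwards of 100 times the potency of Alexa647. Those two also work after fixation.

I'll rewrite the outline for Alexa488-C3, starting at 100 nM for 15 minutes at room temperature, and set the field count from the first green slide.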